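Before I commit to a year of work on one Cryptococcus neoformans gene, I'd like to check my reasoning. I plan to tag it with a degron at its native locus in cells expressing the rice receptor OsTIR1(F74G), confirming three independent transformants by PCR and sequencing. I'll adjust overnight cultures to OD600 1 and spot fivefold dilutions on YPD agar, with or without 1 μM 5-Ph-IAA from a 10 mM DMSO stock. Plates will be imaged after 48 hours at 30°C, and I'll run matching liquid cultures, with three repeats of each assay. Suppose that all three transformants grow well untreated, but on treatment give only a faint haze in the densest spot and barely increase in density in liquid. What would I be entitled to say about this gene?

My first question is whether the treatment could stop growth without depleting anything. Auxins can inhibit fungi, but generally at hundreds of micromolar or more. The F74G receptor allows 5-Ph-IAA to work far below that range, and the stock contributes only 0.01% DMSO. Near-complete arrest from either at this dose seems very unlikely. I would put the untagged OsTIR1 parent on the same plates to document this, expecting it to grow normally.

Could the tagging itself mislead me? An unrelated mutation would have to cause auxin-dependent arrest in three independent, verified transformants, which is implausible. Their good untreated growth also tells me that the tagged protein functions adequately until the ligand arrives.

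The faint haze doesn't trouble me much. The densest spot starts with many cells, and they may divide once or twice while the protein and its products run down. The liquid result agrees with that reading.

I would therefore be entitled to say that the gene's product is required for growth, or at least for anything beyond minimal growth, in YPD at 30°C. That is strong conditional-depletion evidence that the gene is essential under those conditions, and a sound basis for the project. I could not yet say that depletion kills the cells, or that the gene is needed in other media or during infection. An immunoblot time course would document depletion, and plating after ligand washout would show whether the cells can recover.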